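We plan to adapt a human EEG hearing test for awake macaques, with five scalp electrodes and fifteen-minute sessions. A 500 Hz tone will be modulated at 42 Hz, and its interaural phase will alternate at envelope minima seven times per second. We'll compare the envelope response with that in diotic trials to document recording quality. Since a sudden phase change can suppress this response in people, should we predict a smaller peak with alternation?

Your prediction concerns one response, but your measurement is everything at one frequency, which happens to be a multiple of another rhythm in the stimulus. Signals that an analysis cannot resolve get booked under a single name. In mass spectrometry of organic mixtures, for instance, a peak assigned to a sulfur compound can include chlorine-containing ions of nearly identical mass, with nothing odd about its shape.

Your peak would be booked as the envelope response while also holding any sixth harmonic of the alternation response. In people, regular alternation modestly increases the peak near 40 Hz, despite the suppression you mention, and this harmonic is probably why. The sum depends on relative phase, which may differ in macaques, so I would suspect a shift without promising an increase. Either way, you could misreport it as a difference in quality.

I would try 84 Hz with the same alternation rate. In human recordings the harmonics have tailed off by about 80 Hz, making the envelope a safer check. To learn whether that carries over, pilot both rates, examining 35 and 49 Hz for the lower and 77 and 91 Hz for the higher. Wherever alternation produces flanking peaks about as large as the difference between conditions, document quality with nonharmonic noise and artifact counts.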